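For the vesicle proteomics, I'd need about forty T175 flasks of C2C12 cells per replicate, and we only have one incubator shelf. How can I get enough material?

I'd move to multilayer flasks and reduce the input. Ask your proteomics facility what they really need, because 1 to 5 µg of protein is often enough, which could eliminate most of those flasks.

1. Pilot two to four T175s and measure the purified yield by micro BCA.
2. Scale up in five-layer flasks. Eight at 875 cm² equal forty T175s, but check shelf clearance. Grow an ordinary flask alongside to watch the cells.
3. Wash well and collect twice, for 24 hours each, in serum-free or vesicle-depleted medium, keeping viability around 95%. For myoblasts, start sparse and use depleted serum, since confluence and serum withdrawal trigger differentiation.
4. Clear at 300 and 2,000 × g, concentrate on a 100 kDa filter and purify by size exclusion. Use low-binding tubes and an SP3 or S-Trap digest to limit losses.

The cheapest alternative is four rounds of ten flasks, freezing cleared medium at −80°C and pooling it into one replicate. Keep the pools independent, with matched passages and storage.

A hollow-fibre bioreactor makes sense if you'll need large amounts for months, although its high density may differentiate C2C12 cells and change their vesicles.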